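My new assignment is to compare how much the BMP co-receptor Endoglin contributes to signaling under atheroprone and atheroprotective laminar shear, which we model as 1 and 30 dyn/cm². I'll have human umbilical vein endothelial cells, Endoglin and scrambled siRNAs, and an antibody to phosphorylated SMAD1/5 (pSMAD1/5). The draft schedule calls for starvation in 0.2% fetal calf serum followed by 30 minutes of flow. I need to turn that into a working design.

A quick run of that schedule would have me writing "Endoglin is required at both shear levels," when I'd only have shown it for briefly sheared, starved cells. With 20% serum, the 30-minute deficit can't be detected. After 24 hours in that serum, knockdown raises pSMAD1/5 substantially, at low and high shear alike. I'd have the direction wrong for sustained flow, which is what we care about.

First, then, I'll make full medium the main condition, with 20% serum and 50 µg/mL endothelial cell growth supplement. Both siRNA groups get both shear levels, with lysates at 30 minutes and 24 hours. The long 30 dyn/cm² runs begin with a 2.5-hour ramp. I'll verify knockdown at each harvest and compare normalized pSMAD1/5 with the matching scrambled sample.

Second, I need both groups kept static for 24 hours in the same medium. It's an open question whether the rise takes adaptation to flow or simply more time with little Endoglin. I'll call it flow-dependent only if it's bigger in the sheared cells.

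Third, I should estimate the ligand supply. Serum typically holds 0.5–15 ng/mL BMP9, so 0.2% gives 1–30 pg/mL and 20% gives 100–3,000 pg/mL. Those ranges fall on either side of ALK1's EC50 of about 50 pg/mL. Perhaps Endoglin helps only when ligand is scarce, but that's a guess, and our serum may be atypical.

Fourth, I'll test that by running the 30-minute comparison in 0.2% serum with and without about 1 ng/mL BMP9, beside full medium. If BMP9 closes the gap, I'll control its dose in future. If only full medium does, I'll keep using that. A closed gap could still conceal a small effect, or mean that leftover Endoglin suffices.

I'll base the shear comparison on both full-medium harvests, and claim a medium-independent acute requirement only if the deficit appears in all three media.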